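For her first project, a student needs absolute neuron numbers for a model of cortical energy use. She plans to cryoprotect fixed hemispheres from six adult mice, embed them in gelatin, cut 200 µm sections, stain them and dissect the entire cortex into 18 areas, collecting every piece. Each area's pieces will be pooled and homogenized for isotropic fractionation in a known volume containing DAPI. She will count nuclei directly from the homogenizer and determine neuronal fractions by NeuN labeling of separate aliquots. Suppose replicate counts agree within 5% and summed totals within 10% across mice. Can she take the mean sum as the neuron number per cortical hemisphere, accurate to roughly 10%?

Her total depends on every nucleus in the cortex ending up as one countable object in suspension. Collecting every piece prevents gross tissue loss, and errors at boundaries between the 18 areas cancel in the sum. Shrinkage during fixation or cryoprotection changes density but leaves number alone. Counting from the homogenizer in a known volume avoids transfer losses, provided she mixes well.

Sectioning does change the nuclei. With diameters around 8 to 10 µm and cuts every 200 µm, about 4 to 5% will be sliced and may be lost or counted twice. That alone fits within her tolerance, but it uses up some of it.

The embedding and staining are harder to bound. Gelatin clinging to the pieces enters the homogenizer with them, and, especially if it has been hardened in fixative, may persist as fragments that trap nuclei. Those nuclei are still in the tube, but they settle out or never enter the counting chamber. Staining may also make nuclei harder to release intact or weaken NeuN labeling, lowering the neuronal fraction. I cannot tell how large these effects are in her preparation, but they would mostly push the answer downward.

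Her agreement figures cannot exclude this. Replicates sample the same suspension, and all six mice undergo the same processing. If every sample lost a quarter of its nuclei, the counts could agree just as well, and her model would inherit the shortfall.

She therefore cannot yet claim 10% accuracy, because a consistent undercount remains a real risk. She should take the opposite hemispheres from three or more of these mice, dissect the cortex whole to the same outer boundaries, and fractionate it without embedding, sectioning or prior staining. If paired total nuclei and neuronal fractions agree comfortably within 10%, her sums are reasonable to use. Otherwise, she should base the absolute number on the whole-cortex counts.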